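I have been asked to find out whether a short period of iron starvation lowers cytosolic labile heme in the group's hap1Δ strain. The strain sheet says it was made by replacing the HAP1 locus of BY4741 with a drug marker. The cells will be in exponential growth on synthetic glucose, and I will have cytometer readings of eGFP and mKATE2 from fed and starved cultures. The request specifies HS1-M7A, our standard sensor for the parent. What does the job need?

I should use M7A as requested and plan around its usual baseline of about 20-60% occupancy.

That range would be unsafe to borrow for a strain with functional Hap1. There, M7A is often less than 10% occupied even though the cells are not short of heme, and a decrease can go unseen. I would then calibrate both M7A and HS1 before picking one. But this deletion was made in BY4741, whose HAP1 is already disrupted by a transposon. Removing an allele that is already defective barely changes occupancy, and my growth conditions are the ones for which the familiar range holds. I have no reason to change sensors.

That leaves the ordinary procedure.

First, I will grow fed and starved cultures side by side, keeping both in exponential phase, and record the eGFP/mKATE2 ratio, R, for each.

Second, I need an empty reference, so the day before I will start a culture of the same sensor strain in 500 μM succinylacetone and let it grow for 14-16 hours.

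Third, I will make the full reference by holding cells at 30 °C for 30 minutes with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, and washing them before reading.

Fourth, I will work out occupancy as (R − R_empty)/(R_full − R_empty) and compare starved with fed cells. Baselines vary, so I will repeat everything on another day and judge the difference against replicate noise.

I will give the answer as occupancy, because a concentration would require assumptions about affinity and heme oxidation state. If the group also wants total heme, that takes a separate assay.

The parent and the deletion both lack working Hap1, so our standard setup carries over. I will transform the strain with M7A and book the cytometer.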